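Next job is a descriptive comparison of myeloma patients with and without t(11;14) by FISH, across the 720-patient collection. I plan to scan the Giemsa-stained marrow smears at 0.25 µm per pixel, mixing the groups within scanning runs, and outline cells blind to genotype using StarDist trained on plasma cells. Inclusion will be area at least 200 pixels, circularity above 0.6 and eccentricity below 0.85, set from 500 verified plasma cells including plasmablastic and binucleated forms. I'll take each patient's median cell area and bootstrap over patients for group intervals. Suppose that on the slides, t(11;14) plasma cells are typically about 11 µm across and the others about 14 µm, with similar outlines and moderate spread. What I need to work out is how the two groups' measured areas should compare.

If this comparison came out wrong despite blinding and mixed scanning runs, the likeliest hidden step would be the inclusion filter. Neither control, nor the bootstrap, can reveal intact plasma cells discarded before measurement. To distort the medians, however, the filter would have to remove a substantial, size-related share of cells.

At 0.25 µm per pixel, each pixel covers 0.0625 µm². The 200-pixel floor is therefore 12.5 µm², a circle about 4 µm across, and an 11 µm cell exceeds it more than sevenfold. Moderate spread will not bring intact cells near it. The eccentricity limit admits cells almost twice as long as they are wide, and circularity above 0.6 comfortably admits ordinary ovals. These limits were also set using plasmablastic and binucleated forms, and the groups have similar outlines. Losses should thus be few and comparable, with little effect on patient medians.

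The t(11;14) group should measure smaller, at roughly 95 µm² (1,520 pixels) against 154 µm² (2,460 pixels). The expected ratio is (11/14)², or about 0.62, meaning roughly 38% less area. Individual patients may overlap, but the group intervals should separate clearly, and the plan can proceed as written.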